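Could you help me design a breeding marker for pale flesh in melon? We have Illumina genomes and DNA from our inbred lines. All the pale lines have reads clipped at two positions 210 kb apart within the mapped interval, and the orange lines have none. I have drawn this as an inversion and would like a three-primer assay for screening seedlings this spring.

An assay designed now could target a junction that does not exist. Reads from sequence absent in the reference can collect on a short repeat at an intact site, with equally sharp, pale-specific clipping.

First amplify across both positions in pale and orange lines, using long-range PCR from unique flanks, and sequence the products with long reads. Add the recovered allele to the reference and remap. Both clusters should disappear; if either remains, suspect misassembly or another variant. Then design your three primers around a verified junction.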